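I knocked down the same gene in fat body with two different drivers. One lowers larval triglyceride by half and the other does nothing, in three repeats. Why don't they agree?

Most likely the drivers differ in strength or timing, or one also acts outside the fat body. Lsp2-Gal4, for example, starts only in third instar, while Cg-Gal4 starts early and includes hemocytes.

Run qPCR on dissected fat body from both crosses, ideally in early and late third instar. If the negative driver gives weaker or later knockdown, try 29°C, or add UAS-Dcr-2 for a long hairpin. If knockdown matches, cross both to UAS-GFP and check gut, brain and oenocytes for extra expression. If none shows, check the target itself there, since Gal4 too weak for visible GFP can sometimes still drive RNAi.

Also compare each with its own driver-only control, matched for stage and density and normalized to protein, since background or developmental delay can shift triglyceride substantially. A third driver, such as r4-Gal4 or Lpp-Gal4, makes a good tiebreaker.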